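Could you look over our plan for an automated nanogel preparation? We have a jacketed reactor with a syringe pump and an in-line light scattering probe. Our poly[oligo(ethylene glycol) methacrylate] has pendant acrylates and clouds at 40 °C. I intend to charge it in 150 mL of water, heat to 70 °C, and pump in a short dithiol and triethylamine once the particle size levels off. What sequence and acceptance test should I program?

Put the polymer in the feed with both reagents. Preformed particles may not take up dithiol, whereas co-precipitation probably traps it inside. Charge only deionized water and heat to 70 °C, venting into a hood. Freshly mix 25 mg of polymer, dithiol at one thiol per acrylate, and catalytic triethylamine in 50 mL of tetrahydrofuran. Feed dropwise through solvent-compatible lines with vigorous stirring, then hold for two hours. Late addition is untested, and uncrosslinked aggregates also look fine hot, so accept only batches that keep scattering at 20 °C, swell, and contract on reheating.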